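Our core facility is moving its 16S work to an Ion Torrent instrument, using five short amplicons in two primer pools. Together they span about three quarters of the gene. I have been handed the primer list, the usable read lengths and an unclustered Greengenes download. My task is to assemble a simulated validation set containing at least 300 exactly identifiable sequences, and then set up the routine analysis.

Most people would multiply by the coverage and draw about 400 entries. That would probably leave me with around half of what I need. An entry loses uniqueness as soon as one neighbour differs from it only in bases we never read, whichever instrument does the reading. Even six error-free regions covering 80% of the gene single out only about 40% of this database, against about 20% for V4. Those rates rest on one panel, so I need to count ours.

1. I will keep distinct sequences, expand entries with up to three ambiguous bases, and discard those with more.

2. I will run in silico PCR on the entire database, allowing about two mismatches per primer. I will remove the primers and keep only bases within our usable read lengths.

3. I will group entries that agree across all five regions, with failure to amplify counted as a separate state.

4. I will calculate p, the fraction of entries that amplify and have a group to themselves, repeating this as each region is added.

5. I will draw the smallest N for which Np − 2.33√(Np(1−p)) ≥ 300, giving 99% assurance. For a provisional budget, p = 0.35 implies about 960 draws. Our rate could be lower, and the formula covers only sampling luck.

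6. I will check each drawn entry against the whole database and compare the yield with Np. Checking only within my sample would hide most neighbours.

7. For routine runs, I will sort reads into regions by primer, fit one abundance vector to all regions by maximum likelihood, and report indistinguishable entries together.

8. On a mock community, I will check precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q denotes its candidates' normalised frequencies. Even a steep fall in ambiguity can leave many candidates.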